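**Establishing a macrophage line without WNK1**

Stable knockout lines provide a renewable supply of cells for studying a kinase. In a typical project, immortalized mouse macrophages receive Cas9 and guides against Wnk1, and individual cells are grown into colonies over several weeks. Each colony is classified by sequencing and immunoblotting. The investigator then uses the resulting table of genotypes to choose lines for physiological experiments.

Such a table arises from two processes, editing and survival, and records only cells that kept dividing. Macrophages without WNK1 compensate poorly for chloride and potassium loss, which encourages NLRP3 activation and probably pyroptosis. Where that pathway is intact, the table therefore tends to contain only wild types and heterozygotes, even with effective guides.

The remedy is to disable the pathway beforehand. Choose a parent lacking caspase-1, ASC or NLRP3, edit and sort it, and examine 30–40 colonies. Approximately one in five can be expected to lack WNK1. Compare these with control colonies of the same parentage.

When the inflammasome is itself under study, avoid clonal outgrowth after deletion. Grow up floxed Wnk1 cells carrying CreERT2, expose them to 4-hydroxytamoxifen for 48 hours, and test them without delay. Primary macrophages from homozygous floxed LysM-Cre mice also serve.

Support for this explanation is indirect, and lines may differ in editing efficiency. Readers can test it by sequencing edited pools from both backgrounds soon after sorting and again after prolonged growth.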